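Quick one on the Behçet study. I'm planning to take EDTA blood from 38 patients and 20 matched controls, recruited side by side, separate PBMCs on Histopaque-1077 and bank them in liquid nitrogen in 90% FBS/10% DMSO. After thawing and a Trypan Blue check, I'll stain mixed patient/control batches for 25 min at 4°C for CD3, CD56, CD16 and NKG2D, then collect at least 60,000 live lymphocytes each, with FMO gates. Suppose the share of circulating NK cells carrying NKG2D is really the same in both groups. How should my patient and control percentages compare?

The final number is the fraction of recovered, live NK cells that stain for NKG2D. Losing cells at the gradient, in the washes or in the freezer changes that fraction only if the loss depends on NKG2D status, and it creates a group difference only if that selectivity differs between patients and controls.

Freezing and thawing is the most plausible place for this, since cells from inflamed patients might be more fragile. However, NKG2D is present on most NK cells and generally survives cryopreservation well. As a rough illustration, starting from 90% positive, losing a fifth of the positive cells and none of the negative ones would only lower the result to about 88%. A substantial gap would need severe, selective loss in one group, which is unlikely with shared handling. CD16 can fall after thawing, but defining NK cells as CD3-negative and CD56-positive retains those cells.

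Patient blood may also carry more low-density neutrophils into the Histopaque interface. These are CD16-positive and could dilute the denominator, but they survive freezing poorly, and scatter and CD56 gating exclude the remainder. At the final step, cold staining limits receptor internalisation, and 60,000 lymphocytes should supply roughly 3,000–9,000 NK cells, which is ample.

Patient and control percentages should therefore be about the same, probably high in both, with overlapping distributions and only ordinary donor and sampling variation. Any small shift from banking should be shared by both groups.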